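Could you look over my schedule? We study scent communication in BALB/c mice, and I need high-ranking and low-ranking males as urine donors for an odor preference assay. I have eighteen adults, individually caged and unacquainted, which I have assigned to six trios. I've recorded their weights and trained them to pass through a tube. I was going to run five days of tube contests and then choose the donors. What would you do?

I would add home-cage encounters before the contests. When separately housed strangers know each other only from the tube, five days is unlikely to give a lasting order, and Friday's dominant donor might lose on Saturday. The likely explanation is that establishing rank takes more territorial contact than a tube allows.

That advice rests on C57BL/6J males from a single laboratory, and experience in other labs is mixed. Treat your first BALB/c run as a validation.

1. Check your trios. Members should be from separate litters, no more than two weeks apart in age and about two grams apart in weight. Allow five to seven days of single housing, and maintain it afterward.
2. Have each pair meet twice, swapping host and visitor, so that each trio has six encounters. Use dim red light and sessions of 30 to 60 minutes. Watch throughout, with agreed rules for stopping fights.
3. Measure how long each male flees, avoids, curls up or fends upright. Express this as A/(A+B), with A his duration and B his opponent's. Expect larger values to go with lower rank, and check that in your strain. Don't pick donors by attacks or size.
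4. Test in the tube for a week or longer, running all pairings twice daily and reversing the order the second time.
5. Chart Elo ratings, and rate stability between round robins from zero (everyone moves) to one (nobody moves). Count successive repeats of each pair's outcome to a maximum of three, with a reversal resetting the count to zero. Set both measures against simulations in which winners repeat half the time.
6. Collect urine only from trios whose ranks have stayed fixed for at least four round robins. A steady leader does not guarantee a steady low-ranking donor.

To learn whether the visits themselves help in BALB/c, keep some trios on tube testing alone for the same total period. Otherwise, improvement could simply reflect practice.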